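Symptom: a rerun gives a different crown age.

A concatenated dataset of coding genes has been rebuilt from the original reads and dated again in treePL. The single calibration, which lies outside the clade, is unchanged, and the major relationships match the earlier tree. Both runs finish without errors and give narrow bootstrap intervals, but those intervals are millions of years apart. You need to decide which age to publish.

Date the clade under several alignments and filters, and publish the spread as a sensitivity range. The age roughly follows crown depth divided by calibrated node depth. Handling outgroups or incomplete samples differently can change this quotient while preserving topology, and each bootstrap interval is blind to that change.

1. Reproduce both pipelines, and align matching loci and samples at least two ways, including by codon.
2. Apply three cutoffs to each alignment, for example 15%, 50% and 80% of genes per sample. Protect the taxa defining both nodes.
3. Leave the calibration alone while repeating branch-length estimation, smoothing cross-validation and bootstrap dating throughout.
4. Trace disagreements by comparing depth ratios and checking outgroup alignments and long terminal branches. Swap single steps, then repeat with shared taxa. Until then, you cannot blame the aligner.
5. Test other calibration ages and clock models on both extremes and your preferred version.

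List every age with its interval, and justify your preference by data quality. The newer pipeline is not automatically right.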